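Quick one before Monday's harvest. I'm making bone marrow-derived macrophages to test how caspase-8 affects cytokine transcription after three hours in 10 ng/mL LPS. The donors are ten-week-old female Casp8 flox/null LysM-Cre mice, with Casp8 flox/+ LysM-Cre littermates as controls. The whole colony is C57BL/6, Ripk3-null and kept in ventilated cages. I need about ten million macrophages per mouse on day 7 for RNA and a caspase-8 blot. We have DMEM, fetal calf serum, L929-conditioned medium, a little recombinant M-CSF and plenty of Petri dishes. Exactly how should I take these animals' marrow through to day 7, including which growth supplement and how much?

The cells of interest begin as marrow progenitors carrying an intact floxed allele, which is excised as LysM-Cre switches on during differentiation. Losing caspase-8 at that stage could trigger necroptosis, so that deleted cells leave with the spent medium and undeleted escapers fill the dish. That route requires RIPK3, however, and the whole colony lacks it. Deleted cells should survive both the week of culture and the LPS, so neither an inhibitor nor a gentler growth regime is needed.

The supplement comes next. L929-conditioned medium is less defined than recombinant M-CSF and can influence baseline activation, but littermates receive the same batch, and there is no RIPK3-dependent death for its other components to provoke. The small recombinant stock offers no necessary advantage. The lymphoproliferative disease of mice lacking both proteins is also unlikely to distort this marrow, since the donors are young and their lymphocytes retain caspase-8.

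Feeding by addition keeps the still-floating progenitors in the dish. By day 7, the final wash removes mostly immature cells and granulocytes, while macrophages lift readily from untreated plastic. Incomplete excision could dilute the phenotype, but the planned blot already measures that. Two femurs and two tibias usually supply 30 to 50 million nucleated cells, comfortably enough for the target.

Use DMEM with 10% serum and 20% L929-conditioned medium throughout. Flush femurs and tibias, strain, spin and seed five million nucleated cells in 10 mL per 10 cm Petri dish, six dishes per mouse, at 37 °C in CO2 matched to the medium. Add 5 mL on day 3 and replace the medium on day 6. On day 7, wash, lift in cold PBS-EDTA and replate. Ten million per mouse is very likely.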